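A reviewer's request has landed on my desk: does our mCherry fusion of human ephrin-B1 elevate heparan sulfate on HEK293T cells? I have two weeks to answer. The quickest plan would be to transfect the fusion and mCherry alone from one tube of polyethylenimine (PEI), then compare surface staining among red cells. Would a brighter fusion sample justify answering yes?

It would not. Both red populations would have been through PEI, which reduces heparan sulfate staining on these cells. Ephrin-B1 gives extra signal from that lowered starting point, and neither gating nor a shared tube tells me whether it has done more than offset the reagent.

So I will use Lipofectamine for both plasmids and grow an untreated dish beside them. Ephrin-B1 expresses similarly either way, and I will measure the fusion in separate samples. My staining will be 10 μg/mL 10E4 in PBS with 1% BSA, for half an hour at 4 °C, followed by FITC anti-mouse IgM. I also need secondary-only tubes and a minimum of 20,000 viable cells per sample.

From bench observations with ephrin-B1, I anticipate that control, fusion and untreated cells will look alike. Only a rise in this PEI-free comparison earns a yes. If they overlap as anticipated, I will send the reviewer all three histograms and state that the fusion does not detectably elevate surface staining.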